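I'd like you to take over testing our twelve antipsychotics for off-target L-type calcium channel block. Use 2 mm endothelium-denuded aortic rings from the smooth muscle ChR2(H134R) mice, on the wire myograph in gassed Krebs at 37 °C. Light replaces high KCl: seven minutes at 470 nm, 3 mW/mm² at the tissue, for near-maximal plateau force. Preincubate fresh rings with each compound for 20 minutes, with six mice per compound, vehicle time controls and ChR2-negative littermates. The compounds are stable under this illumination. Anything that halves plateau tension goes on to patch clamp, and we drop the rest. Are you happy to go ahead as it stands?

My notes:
Anything negative gets dropped for good, so I need plateau force to depend on L-type channels at the moment I read it. With high KCl that dependence is dependable enough. Light also depolarises the muscle, but does so by opening a channel that admits mainly sodium, plus some calcium.

Will ChR2 desensitise over seven minutes? Partly, but H134R keeps a substantial steady current, and the plateau is reportedly near maximal. Heating at this irradiance should be slight in a gassed bath, and the negative littermates will show direct light effects on resting tone. Adrenergic and serotonin receptor antagonism should matter little without an agonist, while calmodulin inhibition would give false hits that patch clamp will weed out.

What bothers me is where the sodium goes. These cells hold about a picolitre. If I assume just 10 pA of sustained sodium entry, that adds about 6 mM per minute before extrusion. The pump will fight it, but over seven minutes internal sodium could rise severalfold. In a depolarised cell, that slows calcium removal by the sodium-calcium exchanger and can reverse it. Together with calcium entering through ChR2 itself, this could sustain force by a route that bypasses L-type channels. A contraction might begin fully sensitive to a blocker and end largely resistant.

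A real blocker could then fail to halve the plateau, and nothing planned would tell me. Vehicle rings would contract, littermate rings would not, and six mice would simply reproduce the miss. I can't tell how well the pump keeps up, so this is a credible risk, not an established failure.

I won't start the twelve as it stands. First I'll test 1 µM nifedipine's more photostable counterpart, amlodipine, fully equilibrated, against vehicle in rings from three mice, comparing the whole light response with KCl. If it suppresses both plateaus similarly and nearly completely, I'll proceed unchanged. If substantial light-driven force survives, I'll screen with KCl.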